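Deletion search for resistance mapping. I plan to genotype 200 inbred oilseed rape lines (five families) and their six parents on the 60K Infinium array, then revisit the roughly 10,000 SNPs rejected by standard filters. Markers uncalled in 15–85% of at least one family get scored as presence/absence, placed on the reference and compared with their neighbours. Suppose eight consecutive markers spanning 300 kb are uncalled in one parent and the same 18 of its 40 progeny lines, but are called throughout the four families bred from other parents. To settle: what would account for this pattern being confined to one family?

A no-call tells me only that fluorescence fell outside the expected genotype clusters, so I need to ask what could cause that with the DNA still present. Poor samples or a bad plate would give failures across the genome, rather than eight neighbours failing together in a parent and its offspring. Probe-site mismatches are heritable, but eight consecutive failures across 300 kb would require an unusually divergent haplotype. A duplication could shift clusters, although total signal would stay strong and all eight would be unlikely to fail.

Meanwhile, 18 of 40 is close to the 1:1 ratio I expect for one parental allele among inbred lines. The same lines fail throughout because recombination within 300 kb is rare, and the other families show that the probes work.

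I would read this as a roughly 300 kb deletion carried by the parent unique to that family and inherited by about half its progeny. The other families lack the pattern because their parents carry the segment. Exchange between the A and C subgenomes is a plausible origin, especially if that parent is resynthesized. Low raw intensities and parental read depth would confirm the loss, and increased dosage of the homoeologous segment would support an exchange.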